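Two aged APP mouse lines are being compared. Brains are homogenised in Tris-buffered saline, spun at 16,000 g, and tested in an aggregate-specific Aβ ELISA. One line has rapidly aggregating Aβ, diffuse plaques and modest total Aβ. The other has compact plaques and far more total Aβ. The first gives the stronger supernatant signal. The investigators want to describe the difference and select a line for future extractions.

Question 1. What would be wrong with concluding that the first line has more small oligomers?

That conclusion treats everything in the supernatant as small. Homogenisation probably disperses diffuse plaques into fragments that remain suspended at 16,000 g, while compact cores pellet. Rapid aggregation can thus give a strong signal while depleting small oligomers.

Question 2. How can the investigators check?

They should split each supernatant, spin one part at 100,000 g, and assay both in dilution series. With concentrations C16 and C100, the sedimentable share is 1 − C100/C16. A high share shows that large material dominates, although it does not prove a plaque origin. The check matters because evidence for this explanation is limited.

Question 3. Which line should they select?

That depends on spin force and plaque compactness together. The diffuse line suits maximum signal at 16,000 g, handled as a well-mixed suspension. The compact line may win at 100,000 g. They should compare volume times the dilution factor reaching target signal, using their intended fraction and antibodies.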